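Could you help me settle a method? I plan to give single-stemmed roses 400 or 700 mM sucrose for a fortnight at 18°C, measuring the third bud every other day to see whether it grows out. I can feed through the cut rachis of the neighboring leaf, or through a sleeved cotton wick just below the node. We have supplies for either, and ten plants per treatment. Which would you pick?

The choice turns on asking a thread to carry so much dissolved material for so long. Wet fibers can give up water to the surrounding air, and a liquid that starts out concentrated may then deposit its contents before arriving.

In rose, sugar can crystallize on wicks from 300 mM upward, probably through such evaporation, and protection from drying doesn't reliably stop it. Both your doses are in that range. The plants could get less than you intend, by amounts you wouldn't know, and an underfed bud would be scored as indifferent to sucrose. Dropping to 200 mM would suit the wick, but would abandon the doses you want to test.

I would therefore use the rachis for both. Stand a filled 1.5 mL tube beside the third bud's leaf, trim the leaf to its two basal leaflets, and immerse the fresh cut at once to limit air entry. Keep it submerged, and renew the surface on day seven by removing 0.5 cm. Weigh the tubes against an evaporation blank, especially in the second week, when delivery is less certain, and recut whenever uptake stalls.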